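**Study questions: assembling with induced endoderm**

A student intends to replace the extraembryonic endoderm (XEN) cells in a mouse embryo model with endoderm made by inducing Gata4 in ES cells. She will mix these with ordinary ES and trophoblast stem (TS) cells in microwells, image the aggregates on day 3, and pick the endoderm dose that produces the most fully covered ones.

**1. What might a quick count get wrong?** It could pass covered aggregates lacking ES–TS contact. Excess conventional XEN can enclose ES and exclude TS, so she should watch for this with induced endoderm.

**2. Where should she start?** She can borrow the XEN recipe, unproven for her cells: four to five endoderm, five to six ES and about fourteen TS per microwell.

**3. How should she choose?** Laboratories' results differ and the threshold is unclear, so she should compare five and ten endoderm cells, scoring contact and coverage. She should keep five unless ten consistently delivers both more often.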